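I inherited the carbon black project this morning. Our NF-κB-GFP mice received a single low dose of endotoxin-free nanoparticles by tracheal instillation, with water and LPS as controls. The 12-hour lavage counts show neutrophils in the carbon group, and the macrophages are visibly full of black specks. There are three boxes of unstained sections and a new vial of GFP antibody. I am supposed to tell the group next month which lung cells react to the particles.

I should expect those carbon sections to look like the water controls. A stimulus this mild can recruit neutrophils without giving detectable GFP anywhere, even while LPS sections stain beautifully. Poor sensitivity is the likely reason, although that is unproven and may vary between lines. I can stain a few to see, but a blank will exclude nothing. The answer has to come from qPCR of separated populations, and wild-type mice will do.

First I need the timing. I will track whole-lung RNA, lavage chemokines and neutrophils around 12 hours, since most of the Cxcl5 signal may be gone by 24. Macrophages also get 3- and 6-hour collections in case they act early. Carbon, matched vehicle and LPS each need four or more independent preparations, with any pool counted as one.

At harvest I will lavage, perfuse and digest with dispase. Removing CD45-positive leukocytes and then fibroblasts should leave type II cells, which I will verify by pro-surfactant protein C staining. I will sort the lavage macrophages, or I could end up crediting them with Tnf and Il1b from neutrophils.

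My panel is Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b, Nos2, Nfkbia and Nfkbiz. ΔCt is the target Ct minus the average of Actb and Hprt. I will tabulate abundance as 2^(−ΔCt) and induction over the same fraction from vehicle mice as 2^(−ΔΔCt).

Several reproducibly induced genes make a responder, whatever the slides show. Black specks establish only uptake, and a high baseline is no response either. If macrophages stay flat at every time but react to LPS, I will write "no detectable response."

Finally, I will compare the induced genes with lavage chemokines and suspect a lost population if no fraction explains the whole-lung signal. Type I cells will remain untested. Pathway claims must wait for something like DNA binding, and claims about initiation for depletion or cell-specific knockout.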